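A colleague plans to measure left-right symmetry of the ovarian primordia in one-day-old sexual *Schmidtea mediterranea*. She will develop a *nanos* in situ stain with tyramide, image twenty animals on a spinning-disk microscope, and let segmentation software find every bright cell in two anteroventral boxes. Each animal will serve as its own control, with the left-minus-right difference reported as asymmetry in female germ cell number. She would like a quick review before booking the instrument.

The paired design is sensible, but the software needs a second channel. Across this region, only about two in five *nanos* cells show *piwi-1*, a marker of germ cells and neoblasts. The others likely lie outside the germline. Subtracting one side from the other does not reliably remove them, because any imbalance in their numbers enters the result along with the imbalance in double positives.

She should first stain several hatchlings of the same age for both transcripts. On each side, neoblasts level with the primordium must show clear *piwi-1*, or uneven staining will masquerade as asymmetry. The software should call each channel independently and then assign cells to double-positive and *nanos*-only classes, with some calls checked by eye. Using *klf4l* as the filter would discard almost half of the female double positives.

If the pilot shows many *nanos*-only cells, she should start with asymmetry among double positives and tabulate the unidentified remainder by side. I recommend booking the microscope once *piwi-1* is in the protocol.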